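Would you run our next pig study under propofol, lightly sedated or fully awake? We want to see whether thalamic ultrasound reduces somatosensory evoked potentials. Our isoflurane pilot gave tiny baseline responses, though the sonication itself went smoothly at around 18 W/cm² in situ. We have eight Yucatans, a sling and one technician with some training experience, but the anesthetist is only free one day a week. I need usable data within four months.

I'd use propofol. It preserves somatosensory evoked potentials much better than isoflurane, and one anesthetist day a week is enough for eight pigs. Sling training could consume half your time, while light sedation gives you fluctuating arousal and movement.

After ketamine and midazolam premedication, induce with about 2–4 mg/kg and maintain at roughly 8–15 mg/kg/h with an opioid, intubated and ventilated. Have your anesthetist titrate this, then hold depth, temperature and CO₂ steady, since drift can mimic suppression. Allow an hour for the premedication to fade.

Spend the first two days proving the baseline. Stimulate the median nerve just above twitch threshold at 2–3 Hz and average 300–500 sweeps. If responses remain tiny, check the peripheral response and electrode placement, then try snout stimulation, which has a large cortical representation. Match your thalamic target to whichever you use. If that fails, try less propofol with added ketamine, or epidural electrodes.

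Keep 18 W/cm² and your pilot pulsing, and record baseline, sonication and at least 30 minutes of recovery. Give each pig a target session and an off-target session in counterbalanced order. At two pigs a day, that takes eight weeks, leaving time for repeats and analysis.

Awake recording is better if you need behavior or find no suppression under propofol, so have your technician start sling training two pigs now. Even trained pigs may not tolerate 18 W/cm² awake, so give each a brief test sonication first and lower the intensity until it stays undisturbed.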